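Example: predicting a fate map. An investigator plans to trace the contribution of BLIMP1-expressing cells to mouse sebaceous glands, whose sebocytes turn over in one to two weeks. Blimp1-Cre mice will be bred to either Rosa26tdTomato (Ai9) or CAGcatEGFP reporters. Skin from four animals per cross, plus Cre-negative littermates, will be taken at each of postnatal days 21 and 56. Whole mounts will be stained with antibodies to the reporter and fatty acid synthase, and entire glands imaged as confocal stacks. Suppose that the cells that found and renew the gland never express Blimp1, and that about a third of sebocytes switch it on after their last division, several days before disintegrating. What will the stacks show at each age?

Your label begins when a postmitotic sebocyte makes Cre and excises the stop cassette. That cell has no descendants, so the mark disappears when it disintegrates, and its replacement comes from unmarked progenitors.

Recombination and reporter accumulation take roughly a day or two, against several days of remaining life. That delay will trim the labelled fraction, probably more with CAGcatEGFP than with the sensitive Ai9, but shouldn't erase it. Released reporter may enter the sebum, but it can't mark other cells heritably, and confocal stacks will separate it from cells positive for fatty acid synthase. Blimp1 is also expressed in the germline, but Cre and reporter come from separate parents here. Using Cre-bearing fathers avoids any carryover in the egg.

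You should see mosaic glands at both ages, with up to roughly a third of sebocytes labelled, mainly the maturing ones towards the centre and duct. The peripheral proliferative layer will be unlabelled, with no expanding clones or uniformly labelled glands. Day 56 should resemble day 21, because several rounds of turnover remove labelled cells as new ones appear. Both crosses should show this pattern, and Cre-negative glands should be essentially blank.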